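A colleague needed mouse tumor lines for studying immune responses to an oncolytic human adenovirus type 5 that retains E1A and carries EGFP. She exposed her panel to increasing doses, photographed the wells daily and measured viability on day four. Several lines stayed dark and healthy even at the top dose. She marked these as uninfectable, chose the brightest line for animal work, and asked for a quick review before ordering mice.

The exclusions are premature. In mouse cells, this virus can enter, express E1A and then stall, giving no detectable EGFP, hexon or killing. Such cells may still raise surface MHC I and CD80 and form tumors that respond to treatment.

She should repeat the screen at 0, 10, 100 and 1,000 PFU per cell and blot for E1A at 24 and 48 hours. A permissive human line provides the positive control, and an immediately washed sample reveals inoculum carryover. Every line with newly made E1A stays. A line goes only if E1A is undetectable at the top dose while the positive control works.

Next, she should stain the retained lines for MHC I and CD80 at about 100 PFU per cell, analyzing all live cells without an EGFP gate. The supporting evidence covers just one mouse line and one backbone, so she must confirm efficacy in immunocompetent mice. Her photographs and viability data remain useful for deciding which lines can also model transgene expression or lysis.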